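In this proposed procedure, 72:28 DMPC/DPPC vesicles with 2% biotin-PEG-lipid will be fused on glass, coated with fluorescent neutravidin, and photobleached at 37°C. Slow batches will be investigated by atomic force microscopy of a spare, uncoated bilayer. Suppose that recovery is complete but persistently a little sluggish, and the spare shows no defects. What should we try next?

Comments: The troubleshooting sample lacks an ingredient of the sample in trouble. Close to a melting boundary, that ingredient may itself alter the structure, so a flawless stand-in settles little.

Here the omission is neutravidin, which can induce nanodomains, probably gel, in these mixtures a few degrees above their nominal melting range. Anchors detour around them, giving full but slower recovery. The spare would wrongly clear the membrane and send you after the optics or glass cleaning.

1. Image one bilayer at 37°C in 3 µm fields, add the usual neutravidin loading in the liquid cell, and reimage after an hour.
2. Compare diffusion with coated pure DMPC, matching support, anchors, loading and temperature. A reproducible deficit of even 15% suggests obstacles.
3. Image that reference too, to check for simple protein clusters.
4. If you need one phase, raise the DMPC content until diffusion is well within its plateau.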